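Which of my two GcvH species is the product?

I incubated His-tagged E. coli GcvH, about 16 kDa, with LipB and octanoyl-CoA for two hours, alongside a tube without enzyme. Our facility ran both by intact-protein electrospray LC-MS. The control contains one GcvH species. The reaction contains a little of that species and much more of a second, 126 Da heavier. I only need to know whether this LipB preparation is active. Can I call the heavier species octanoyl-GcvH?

Best answer: Yes, the heavier species is the expected product.

Reasoning from mass goes wrong with this protein when size is inferred from movement through an SDS gel. GcvH is small and acidic, and such proteins bind SDS poorly. On 12% SDS-PAGE its octanoylated form runs below the apo form, despite being heavier. Your numbers came from a mass spectrometer, so gel mobility plays no part, and you can read them in the usual way.

1. Calculate the expected average mass of your construct, including the tag, and compare it with the deconvoluted mass in the control. If the observed value is about 131 Da low, consider loss of the initiator methionine.
2. Confirm that the lighter species in the reaction matches the control within the facility's stated accuracy. This is your remaining apo-GcvH.
3. Subtract the apo mass from the mass of the new species. Octanoic acid is about 144 Da, and the amide has the mass of protein plus acid minus one water, so a single octanoyl group adds 144 − 18 = 126 Da. That matches your difference.
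4. Look at the raw spectrum and check that the new species appears across several charge states. This guards against an artifact of deconvolution.
5. Inspect the same position in the control. You report only one species there, so the modification depends on adding your enzyme preparation.
6. Record both masses, their difference and the reaction conditions, and keep the two spectra together.

The two forms may not ionize equally well, so treat their relative intensities as approximate unless you calibrate with known mixtures. A single endpoint also gives you no rate. Neither limit affects your question. You have an enzyme-dependent gain of the correct mass, so mark the preparation as active and carry on.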